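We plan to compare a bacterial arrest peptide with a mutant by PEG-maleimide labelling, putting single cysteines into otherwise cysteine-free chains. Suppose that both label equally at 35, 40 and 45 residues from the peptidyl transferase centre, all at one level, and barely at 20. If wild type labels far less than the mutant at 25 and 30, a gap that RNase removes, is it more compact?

Stray labelling elsewhere in the chain is excluded, since there are no other cysteines. You are, however, comparing raw scores between samples, which misleads when one has an inherently higher ceiling. With nascent chains, an extended construct can plateau lower outside the ribosome and so pass for compact.

For that to happen, the plateaus must differ. Yours would coincide across three outer positions, and dividing both curves by the same number would change nothing about the comparison.

You could therefore take the percentages at face value. Lower labelling at 25 and 30 would mean that the tunnel protects more of the wild-type chain, and you should report it as the more compact.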